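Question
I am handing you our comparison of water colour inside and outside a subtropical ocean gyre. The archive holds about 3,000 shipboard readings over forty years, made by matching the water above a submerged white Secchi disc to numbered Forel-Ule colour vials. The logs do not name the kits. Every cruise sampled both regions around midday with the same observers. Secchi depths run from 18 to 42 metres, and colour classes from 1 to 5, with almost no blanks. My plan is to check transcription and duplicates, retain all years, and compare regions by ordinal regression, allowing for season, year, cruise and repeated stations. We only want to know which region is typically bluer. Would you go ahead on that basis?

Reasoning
My first doubt is whether the scale has enough room at its blue end. Very clear ocean water piles up in class 1, where further blueness goes unrecorded. But these readings span five classes, and Secchi depths of 18 to 42 metres imply attenuation of roughly 0.09 to 0.04 per metre, using the usual rule of 1.7 divided by depth. That is a real optical spread, short of the clearest ocean water. Some ties at class 1 could hide the size of a contrast, but they should not reverse it, and an ordinal model treats the bottom category as open-ended anyway.

Then I wonder about the disc, which changes the colour the observer sees. As I understand the convention, it sits at half the Secchi depth, so here at 9 to 21 metres. Could different depths manufacture a regional difference? The disc goes deeper because the water is clearer, keeping the optical path roughly comparable. It may shift readings relative to open water, but I see no plausible way for it to make greener water routinely rank as bluer.

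The unnamed kits bother me briefly, since recipes differ and liquids fade over forty years. Even a whole class of offset, however, would apply to both regions on a cruise, assuming the observers didn't swap kits at the gyre boundary. Fading over a few weeks should be small, and the cruise term absorbs differences between voyages. Shared observers and midday sampling likewise remove the obvious routes for eyesight and lighting to track region.

Could awkward colours have been left out? With almost no blanks, there is little sign of that. And if clustering reduced 3,000 readings to only 300 effective observations, evenly split with a spread of one class, the standard error of the contrast would be about 0.12 class. That is ample precision for an appreciable difference.

I'm quite sure this design can say which region is typically bluer. I would keep all the years and go ahead as planned.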